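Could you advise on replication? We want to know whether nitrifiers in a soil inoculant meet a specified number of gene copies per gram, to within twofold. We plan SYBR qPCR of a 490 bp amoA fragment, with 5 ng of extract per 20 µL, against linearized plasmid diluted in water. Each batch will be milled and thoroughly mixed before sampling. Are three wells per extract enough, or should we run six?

Patchy material is the usual concern, but milling and mixing should take care of that.

Before counting wells, notice that your calibrant is pure and your unknowns come with a mass of other material. If that changes how they respond, every replicate inherits the same bias, and averaging only makes a wrong answer more precise.

Your plasmid wells will hold mere traces of DNA, against 0.25 ng/µL in the samples. Sluggish standards would make the inoculant look richer than it is, possibly severalfold, so a deficient batch could pass.

With SYBR products this long, wells short of total DNA can indeed amplify much less efficiently, even when the standard curve's slope looks fine. Spend the extra wells on a pilot. Add 1 µL of 1 ng/µL non-target DNA, such as pUC19, per 20 µL reaction, through the master mix that all wells share. Run it beside a carrier-free mix, since not every formulation benefits. Calculate efficiencies from the individual amplification curves, aiming for 70–110% with standards and samples in agreement. Once they agree, triplicates are a reasonable start.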